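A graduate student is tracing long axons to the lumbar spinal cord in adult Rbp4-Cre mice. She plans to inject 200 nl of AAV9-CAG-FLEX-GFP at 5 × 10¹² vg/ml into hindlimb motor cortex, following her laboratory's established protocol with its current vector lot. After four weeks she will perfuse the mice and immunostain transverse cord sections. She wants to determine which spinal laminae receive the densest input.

Question 1. Most people would simply follow the established protocol. Is that appropriate here?

Yes. The titer and volume are ordinary for cortical tracing, and the laboratory already uses this lot for the purpose. Four weeks gives the reporter time to fill distant axons.

Question 2. When would the same injection call for a lower dose, and does that apply to her?

It would if the target were the ventrolateral medulla, for example the nucleus ambiguus. AAV there has been reported to cause sudden toxicity after two to three weeks, before tracing is complete. Her pipette goes into motor cortex, far from that region. The medullary observation gives her no reason to dilute further, and doing so could leave fewer axons labeled.

Question 3. How should she proceed?

She should inject as planned and record the dose as 5 × 10¹² × 200 × 10⁻⁶, or 1 × 10⁹ vg. After routine postoperative care and the four-week wait, she should confirm expression in layer 5, check Cre-negative controls and measure axon density in each lamina.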